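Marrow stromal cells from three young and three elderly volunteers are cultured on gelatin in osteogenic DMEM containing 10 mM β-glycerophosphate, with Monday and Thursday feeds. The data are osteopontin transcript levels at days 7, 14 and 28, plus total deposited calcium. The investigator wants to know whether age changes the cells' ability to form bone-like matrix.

Replace the β-glycerophosphate with 3 mM sodium phosphate at pH 7.4. The reason follows from what each well receives.

Ignoring deposition, free phosphate at time t after feeding is roughly P(t) = P₀ + rt until substrate runs low. P₀ is the basal level, about 1 mM. The release rate r depends largely on alkaline phosphatase, so it varies by volunteer and grows during differentiation. Every feed resets t. Osteopontin responds to P, so an apparent age effect may be a dose effect. Direct addition removes the rt term and starts everyone near 4 mM.

Next consider deposition. Precipitation becomes possible when calcium times phosphate exceeds about 5.5 mM², although matrix inhibitors tolerate some excess. With 2 mM calcium, 4 mM phosphate gives a workable 8, whereas 10 mM gives 20. Total calcium therefore cannot establish quality, and infrared spectra can miss precipitate too. Acid-extract Tris-washed layers and measure both ions colorimetrically. A molar calcium-to-phosphate ratio far below 1.63 flags probable precipitation.

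Findings vary between laboratories, so test the predicted steadiness by sampling medium between feeds.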